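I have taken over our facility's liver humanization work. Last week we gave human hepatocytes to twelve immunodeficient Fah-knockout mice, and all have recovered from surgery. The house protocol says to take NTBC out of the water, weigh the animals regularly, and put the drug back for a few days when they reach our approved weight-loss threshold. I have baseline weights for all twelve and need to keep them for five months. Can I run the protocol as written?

Yes. Waiting for weight loss is a problem in Fah-deficient rats, which can die within a couple of weeks of NTBC withdrawal and whose weight does not reliably reflect liver injury. They need the drug restored on fixed, previously calibrated dates.

Your animals are mice. They typically survive a month or two without NTBC, and that slower decline leaves time to act on a falling weight. Follow your house protocol, restore the drug at the threshold or sooner if a mouse looks ill, and track the graft with serum human albumin.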